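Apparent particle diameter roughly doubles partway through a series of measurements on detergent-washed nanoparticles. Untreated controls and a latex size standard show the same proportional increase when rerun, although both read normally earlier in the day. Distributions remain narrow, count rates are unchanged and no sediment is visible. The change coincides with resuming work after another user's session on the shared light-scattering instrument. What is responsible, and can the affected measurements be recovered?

The other user most likely left a different dispersant or viscosity setting selected. Calculated diameter is inversely proportional to the entered viscosity, so halving that value doubles every size, including the latex, without affecting count rates. The measurements should be recoverable.

- Compare records from before and after the change. Water at 25 °C should have a viscosity of 0.89 mPa·s and a refractive index of 1.33. Check temperature and scattering angle too.
- Reprocess copies with the correct settings. If only viscosity differs, multiply each diameter by the entered viscosity divided by the true viscosity.
- Rerun the latex to confirm the correction.

If the settings match, have the instrument's temperature control checked and remeasure once the latex passes. Loading your own saved protocol each session should prevent a repeat.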